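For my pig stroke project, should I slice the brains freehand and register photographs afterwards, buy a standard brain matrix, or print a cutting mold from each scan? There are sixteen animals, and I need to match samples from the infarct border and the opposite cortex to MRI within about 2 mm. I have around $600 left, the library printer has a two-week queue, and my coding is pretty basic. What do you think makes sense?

I'd buy a pig brain matrix, provided it fits your brains and budget, and photograph every slab. Parallel cuts make MRI matching manageable without coding, whereas freehand cuts make 2 mm hard to achieve.

Cut 4 to 5 mm slabs, using agar to steady a loose fit. Photograph both faces with a ruler, before and after sampling. In 3D Slicer, reslice the MRI to your cutting plane and align each hemisphere separately by landmarks, since the infarct distorts one side. Practice on an abattoir brain, then check accuracy in your first animal using landmarks left out of the fit.

Individual molds are better if you can scan fixed brains and let them wait out the queue. If matrices cost too much, print one reusable slotted box now and embed each brain in agar.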